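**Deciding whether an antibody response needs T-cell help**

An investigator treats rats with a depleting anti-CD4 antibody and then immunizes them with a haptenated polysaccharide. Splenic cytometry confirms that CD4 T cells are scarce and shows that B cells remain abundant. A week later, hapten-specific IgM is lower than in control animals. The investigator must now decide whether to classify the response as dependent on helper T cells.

That classification must wait for a marginal zone B-cell count. These cells respond to polysaccharides, and in rats, unlike mice, most express CD4, nearly half as strongly as T cells. Treatment may thus have removed the responders themselves, with spared follicular cells concealing the gap. Compare absolute numbers of CD45RA-positive, HIS57-bright cells per spleen between treated and control rats, counting follicular cells separately. Staining predicts this depletion but does not prove it. If marginal zone numbers have fallen, the reduced IgM cannot be assigned to missing T-cell help alone.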